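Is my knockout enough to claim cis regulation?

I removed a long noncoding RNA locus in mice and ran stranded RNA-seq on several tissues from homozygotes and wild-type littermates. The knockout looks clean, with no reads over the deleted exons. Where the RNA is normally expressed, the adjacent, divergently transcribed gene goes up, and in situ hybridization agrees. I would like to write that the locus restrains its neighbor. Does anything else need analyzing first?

Best answer: A gene's count is made by adding up reads that overlap its exons, wherever the polymerase that produced them started. An in situ probe is equally indifferent to origin. Your deletion removed any termination signals within it, on both strands, so a promoter left outside may now drive RNA into the neighbor. Even a divergent gene can be reached by an unannotated antisense transcript that used to stop inside the locus. Both assays would show a gain, and the empty exons tell you nothing about this.

Start with the step that matters most. Display uniquely mapped coverage for each strand in both genotypes, through both flanking genes, in a tissue where the locus is active. Lower the axis limit until weak intergenic signal appears.

Use the wild type to mark where transcripts really begin and end. Look upstream of the annotated start and for short antisense RNAs, taking CpG islands as hints. For anything that keeps its promoter and loses its end, see whether mutant coverage fades to background before the neighbor.

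Next, count by strand from that promoter to the first breakpoint, and from the second breakpoint to the neighbor, since both alleles contain these stretches. Test the counts between genotypes. Divide reads by window kilobases and by millions of mapped reads to see whether the extension is plentiful enough to explain the gain.

Then assemble the mutant reads de novo, looking for a transcript that crosses the junction and joins the neighbor. Verify it with long reads or strand-specific RT-PCR, and don't assume it is translated.

Finally, inspect tissues where the locus is off. Readthrough should follow the surviving promoter's activity, so changes elsewhere suggest DNA effects, dissection, staging, or linked background.

How often this happens is not established. If you see it, describe an allele effect with normal function unresolved, and test causation by restoring a terminator. If good coverage shows no extension, you still have to distinguish the RNA from its transcription and its DNA.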